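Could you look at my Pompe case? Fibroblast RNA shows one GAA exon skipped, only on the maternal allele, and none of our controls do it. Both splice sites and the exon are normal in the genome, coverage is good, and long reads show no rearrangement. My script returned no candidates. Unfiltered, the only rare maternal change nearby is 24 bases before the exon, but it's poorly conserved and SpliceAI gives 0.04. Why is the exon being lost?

My bet is that the change at minus 24 disrupts the branch point. Most lie about 15 to 40 bases upstream of the exon, functional ones can be poorly conserved, and damaging changes can score as low as zero in SpliceAI, so 0.04 doesn't clear it. Your script probably dropped it on score or distance.

Check on the transcribed strand whether it hits a candidate branch adenine or the thymine two bases before it, and run BPHunter, which includes both experimental and predicted sites, or Branchpointer. Also see whether it creates a new AG between the branch point and the natural acceptor, even a weak one, or interrupts the polypyrimidine tract, either of which can cause skipping.

If this is exon 2, first look directly for c.-32-13T>G. It causes skipping and is common enough to vanish from a list of rare variants.

The deciding experiment is a minigene with the exon and about 200 bases of each flanking intron, or the neighbouring exons where introns are short. Compare reference, maternal, reference with the change introduced, and maternal with it corrected. If skipping follows that base, you have the cause, and lariat RT-PCR can map the branch point if needed.

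If it doesn't, test a longer maternal fragment and review all phased variants in both introns, regardless of frequency. Either way, have your script separately list rare variants that hit a mapped branch point or the two bases before it, or create such an AG, whatever their SpliceAI score. Lowering the cutoff won't recover them all.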